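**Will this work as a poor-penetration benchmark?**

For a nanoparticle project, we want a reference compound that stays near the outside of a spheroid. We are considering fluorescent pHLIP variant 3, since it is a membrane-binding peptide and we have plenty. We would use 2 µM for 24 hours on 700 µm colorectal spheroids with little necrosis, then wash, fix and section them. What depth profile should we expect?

**Best answer**

You're predicting where something ends up from how easily it travels. That leaves out how long it stays. When one region holds on to a molecule and dosing continues for hours, a trickle into that region can become the largest deposit in the sample.

For pHLIP, low pH triggers membrane insertion, and spheroids this large acidify inside. Your supposedly shallow reference will label the center strongly. You might then decide that the spheroids are leaky, or that your particles are worse than a poor penetrator, with no grounds for either.

Expect the outer 50 µm to be moderately bright, apparently from adsorption. The signal then falls at roughly 50-100 µm before rising to a core much brighter than the rim. The probable explanation is that inserted peptide is retained, so even partial insertion adds up over a day. This is known from one colorectal line, and may not hold for short incubations or small spheroids.

Check yours with 5 µm equatorial sections and 20 µm depth bins, running the non-inserting control K-pHLIP in parallel. Only the active peptide should label the core. If you just need an example of rim-only labeling, use K-pHLIP, and don't treat variant 3's brightness as a measure of penetration.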